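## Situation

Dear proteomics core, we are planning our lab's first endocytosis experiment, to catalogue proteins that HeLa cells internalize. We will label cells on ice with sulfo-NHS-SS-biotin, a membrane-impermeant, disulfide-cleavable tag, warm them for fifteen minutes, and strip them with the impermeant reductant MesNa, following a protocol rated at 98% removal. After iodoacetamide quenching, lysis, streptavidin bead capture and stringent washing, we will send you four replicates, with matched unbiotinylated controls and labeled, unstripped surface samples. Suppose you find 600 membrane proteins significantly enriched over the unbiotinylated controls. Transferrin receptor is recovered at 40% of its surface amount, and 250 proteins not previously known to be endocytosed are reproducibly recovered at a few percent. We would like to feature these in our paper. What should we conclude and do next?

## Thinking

Before featuring those 250, let's follow a protein that never leaves the surface. It gets biotinylated, sits through the warming, and loses 98% of its label to MesNa. The remaining 2% binds the beads. Its unbiotinylated counterpart gives almost nothing, so it appears significantly enriched at about the level of your new candidates. Labs report mixed results on this residue, though, and some see far less than 2%.

Does anything in the design exclude that? Stringent washing and the unbiotinylated control address bead stickiness, so I would drop that worry, but leftover biotin binds specifically. Four replicates won't help, because incomplete stripping can be perfectly reproducible. Iodoacetamide guards against losing internal label after lysis, which is a different problem. Transferrin receptor, at twenty times the nominal residue, strongly suggests that uptake worked, but cannot validate signals near the floor.

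Could you simply subtract 2%? That rating is an overall figure, and individual proteins probably differ. A tag sheltered by glycans, a protein fold or the cell's attachment surface may be harder to reduce. A protein stripped at 95% would look 5% internalized without moving at all. Conversely, slow membrane turnover or rapid recycling could leave a real internal pool of a few percent, so discarding the candidates would also be premature.

What separates these explanations is whether protection from MesNa depends on warming. Endocytosis essentially stops on ice, so labeled cells kept cold and then stripped would give each protein its own background.

I am confident that the present design supports uptake only for proteins recovered far above the residue, such as transferrin receptor. The list of 600 is not yet an internalization catalogue, and there is a substantial risk that many of the 250 are surface leftovers.

Please add four replicates that are labeled, held on ice for the fifteen minutes and stripped identically, prepared and run alongside the warmed samples. Make warmed versus cold-stripped your primary comparison, protein by protein with false discovery correction, and express the excess as a fraction of the surface amount. Feature only the candidates that rise clearly above their own cold baseline.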